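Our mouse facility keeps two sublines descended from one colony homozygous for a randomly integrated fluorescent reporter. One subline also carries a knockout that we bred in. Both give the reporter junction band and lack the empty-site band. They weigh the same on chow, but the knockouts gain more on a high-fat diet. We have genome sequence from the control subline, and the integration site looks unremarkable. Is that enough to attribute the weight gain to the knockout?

The usual first move is to repeat the junction PCR and cite the control genome for both sublines. Neither excludes a large duplication beside the reporter in the knockouts. A homozygous colony can harbour several local structures, different breeders can pass on different ones, and chow may conceal their effects.

Trace the founding breeders and obtain long reads from both experimental cohorts. Assemble the site separately, then divide windowed coverage by the genome-wide median across several hundred kilobases on both sides. For an autosomal site, expect about 1 normally, 1.5 for a heterozygous duplication and 2 for a homozygous one, even if the junctions look fine. Map breakpoints with split reads and type individuals from both sublines and the source colony.

Also look for distinct weight classes in source animals on the diet. Then test whether weight follows the knockout or any variant among littermates, ideally with an independent reporter integration too. I cannot tell you how likely a difference is, so report structure only where you have checked.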